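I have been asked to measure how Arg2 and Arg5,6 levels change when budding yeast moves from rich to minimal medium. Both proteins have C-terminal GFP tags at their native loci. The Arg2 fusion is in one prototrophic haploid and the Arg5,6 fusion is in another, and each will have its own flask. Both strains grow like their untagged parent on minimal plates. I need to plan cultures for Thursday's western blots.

These names make me pause. C-terminal tags on both proteins in one cell can cause arginine auxotrophy, even though each is tolerated and cleavage should leave the kinase that binds Arg2 untagged. For such a strain, I could not argue from binding partners, and I would test every genotype, since the failing pair can change.

Here, however, each cell contains only one tagged enzyme, and both strains already grow without arginine. There is no combination to validate. I will grow them, wash them into minimal medium and collect the time course as usual.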